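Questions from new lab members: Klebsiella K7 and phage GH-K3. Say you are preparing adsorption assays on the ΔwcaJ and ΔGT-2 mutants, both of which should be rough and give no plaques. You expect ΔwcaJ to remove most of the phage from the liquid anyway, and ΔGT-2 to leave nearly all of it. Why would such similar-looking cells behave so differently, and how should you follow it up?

These mutants do differ about tenfold after an hour, but the cause remains unproven. ΔwcaJ retains polysaccharide above 250 kDa, whereas ΔGT-2 has a broad spread that includes small fragments. The large material may be unfinished capsule that still catches phage. Alternatively, OmpC or lipopolysaccharide may be more exposed.

1. Confirm the contrast with your stocks, because labs' findings on capsule mutants conflict. Assay both at 37°C with 2 × 10⁹ CFU/ml and 100 cells per phage, against a cell-free control.
2. Read at 10 and 60 minutes, because the early sample can miss about half of a slow binder's uptake.
3. Compare purified polysaccharide with wild type by 12% SDS-PAGE and alcian blue, which reveals size differences that colonies hide. The dye also stains other polymers, so a band does not identify capsule.
4. Where large polymer persists, make a capsule-specific depolymerase your first test, since it targets one of the explanations. If band and binding disappear together, pursue residual capsule. If the band goes and binding stays, investigate the other receptors.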